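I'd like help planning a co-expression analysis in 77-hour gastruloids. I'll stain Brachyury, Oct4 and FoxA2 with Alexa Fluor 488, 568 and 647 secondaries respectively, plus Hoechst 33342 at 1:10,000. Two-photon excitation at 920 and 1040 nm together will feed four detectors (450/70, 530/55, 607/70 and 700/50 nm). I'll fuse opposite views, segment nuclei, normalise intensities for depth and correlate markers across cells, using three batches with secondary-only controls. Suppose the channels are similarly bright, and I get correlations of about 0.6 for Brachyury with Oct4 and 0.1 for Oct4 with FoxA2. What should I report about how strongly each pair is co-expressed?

Because all the dyes are excited together, their separation depends on the emission filters. Alexa 488 has a tail extending into the 607/70 band, and Alexa 568 extends into the 700/50 band. Brachyury therefore contributes to apparent Oct4, and Oct4 to apparent FoxA2. All three markers are nuclear, so segmentation cannot remove the leak, and secondary-only controls cannot measure it because they lack the specific signal.

With similarly bright channels, a rough expectation is 10–20% leakage for the first pair and 5–15% for the second. Assuming similar variation across cells in each channel, removing that leakage would lower 0.6 to about 0.45–0.55. Creating the entire correlation would require leakage of around 60%, which is implausible. For the second pair, however, leakage of just 10% could account for the whole correlation of 0.1, and a little more could conceal a weak negative relationship.

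Hoechst adds a further shared contribution, since its broad emission reaches the green detector and, more weakly, the red one. At comparable brightness, this could raise the first correlation further, although normalising to Hoechst would turn much of it into a constant offset. Depth normalisation does not otherwise undo spectral mixing.

The raw values should not be reported as the strengths of co-expression, because both are probably inflated. Brachyury and Oct4 are likely to remain moderately positively correlated, at roughly 0.5 or somewhat below. Oct4 and FoxA2 show little association, and the 0.1 is no evidence of even weak positive co-expression. To obtain reportable values, image gastruloids stained with each dye alone, including Hoechst, using identical laser and detector settings. Measure the leakage across depth, unmix the channels before normalisation, and then recalculate both correlations.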